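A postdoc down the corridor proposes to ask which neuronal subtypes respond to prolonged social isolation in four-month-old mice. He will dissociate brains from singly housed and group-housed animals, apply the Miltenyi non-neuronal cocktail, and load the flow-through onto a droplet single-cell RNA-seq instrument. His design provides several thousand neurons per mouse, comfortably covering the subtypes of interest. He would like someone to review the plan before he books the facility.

Most people would run the cocktail as supplied, sequence the cells and sort out their identities afterwards, and that is the right choice here.

The reason one might hesitate is that adult brain flow-through can retain many endothelial cells or oligodendrocytes. Laboratories see different outcomes, with some reaching at least 90% neurons. In a bulk library, the stray cells dilute neuronal RNA, and changes in their abundance can resemble a treatment response. That is when further depletion deserves attention.

His transcripts, however, will carry cell barcodes, and he will capture enough neurons for the comparison. Endothelial cells and oligodendrocytes will form their own clusters, which he can set aside. Adding anti-O4 or CD31 beads would lengthen the handling of fragile cells without being needed to answer his question.

He should work in this order.

1. Include both housing conditions on every preparation day, and dissociate all brains identically.
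2. Label with the cocktail and anti-biotin MicroBeads as the kit directs. Collect the unbound cells and column washes.
3. Count the cells, assess viability and load at the planned concentration, keeping each mouse identifiable.
4. Generate the count matrices and apply routine filters for empty droplets, damaged cells and doublets, along with the usual ambient RNA correction.
5. Cluster the cells and check what his own preparation contains. Map2 and Snap25 identify neurons, Cldn5 and Pecam1 endothelium, Olig2 the oligodendrocyte lineage, Kcnj8 pericytes, Aif1 microglia, and Gfap astrocytes.
6. Exclude the non-neuronal groups, recluster the neurons and assign subtypes.
7. Sum counts within each subtype for each mouse. Test housing condition with animals as the replicates, accounting for preparation day and multiple testing.

The plan is approved with the cocktail alone, and he can book the facility.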